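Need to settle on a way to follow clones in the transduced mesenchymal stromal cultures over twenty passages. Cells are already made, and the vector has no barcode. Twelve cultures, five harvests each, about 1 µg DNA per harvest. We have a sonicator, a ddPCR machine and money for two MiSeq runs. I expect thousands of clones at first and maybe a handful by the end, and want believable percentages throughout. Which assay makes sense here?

Use sonication-based ligation-mediated PCR with UMIs in the linker, sizing clones by their share of distinct UMIs, then check the late winners by ddPCR. Shear points work for small clones, but large ones exhaust the available fragment lengths and read low, even after statistical correction.

- Shear about 500 ng per harvest to 300 to 500 bp, ligate linkers and run nested LTR-to-linker PCR. That represents roughly 75,000 cells and leaves half for ddPCR.
- Run 30 dual-indexed libraries per MiSeq run, paired-end with about 15% PhiX. Expect roughly half a million reads each with v3 chemistry, weighting the pool towards early harvests.
- Align with BWA-MEM, filtering on mapping quality and an intact junction, since whole-read identity cutoffs can occasionally erase a real clone. Test settings on a known clone, then keep them fixed.
- Design junction ddPCR assays for dominant clones, normalised to a two-copy reference gene, and test earlier harvests too.

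Percentages below about 0.1% will be rough. Measure vector copy number first, since multicopy clones appear as several sites moving together.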